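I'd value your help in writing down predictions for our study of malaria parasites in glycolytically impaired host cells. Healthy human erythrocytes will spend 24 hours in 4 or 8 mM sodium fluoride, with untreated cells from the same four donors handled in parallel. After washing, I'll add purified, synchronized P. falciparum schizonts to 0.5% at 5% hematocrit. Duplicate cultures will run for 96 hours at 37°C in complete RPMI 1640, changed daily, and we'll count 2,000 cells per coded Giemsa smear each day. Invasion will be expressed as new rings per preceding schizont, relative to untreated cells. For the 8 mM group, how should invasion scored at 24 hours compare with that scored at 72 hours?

I would predict that invasion in the 8 mM group will be well below the untreated level at both 24 and 72 hours, with little or no rebound in the second round.

Fluoride inhibits enolase, and mature red cells depend entirely on glycolysis for ATP. Assuming the pretreatment is at 37°C, a full day at 8 mM should deplete ATP severely. The cells become spiculated, dehydrated and stiff, and they lose the ability to sustain the membrane protein phosphorylation that supports merozoite entry.

Enolase inhibition is reversible, so it is natural to ask whether washed cells could recover in fresh medium by the second round. For that, they would need to rebuild both their adenine nucleotide pool and their membrane properties. During prolonged depletion, however, AMP is deaminated to IMP and degraded toward hypoxanthine, which human red cells cannot turn back into AMP. They cannot make purines from scratch either, and standard RPMI supplies no adenine or adenosine for salvage. Membrane shed as vesicles is also gone for good. Some glycolysis may resume, but it is unlikely to make these cells good hosts again within your assay.

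The rings at 24 hours come from the schizonts you added, while those at 72 hours come from their progeny, about 48 hours later. Since you are changing the medium without adding red cells, both generations encounter the same damaged population. Expressing rings per preceding schizont accounts for the smaller number of parasites entering the second round, so relative invasion can remain similar even as the gap in parasitemia widens.

The 72-hour estimate will be less precise because there will be few schizonts among 2,000 treated cells, so compare the two rounds within donors and give small differences little weight. The prediction to record is strong, broadly similar inhibition at both times.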